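**Use untagged ubiquitin when comparing E3 substrates**

In reconstituted ubiquitylation assays, His6-ubiquitin can make a good substrate look poor. The ligase SCF-Fbxw5 modifies the kinesin MCAK weakly with His6-ubiquitin but much faster with untagged ubiquitin. Relying on the tagged form could therefore lead you to underrate or drop a good candidate.

Use untagged ubiquitin, and detect products by blotting for the substrate. For MCAK, combine 75 µM ubiquitin with 0.2 µM substrate, 170 nM E1, 1 µM UbcH5b and 0.15 µM neddylated ligase, and incubate with ATP for 45 minutes at 30°C. Alternatively, use 0.25 µM Cdc34, a much more efficient E2 on MCAK, with 0.05 µM ligase for 15 minutes. If you need a tag, Flag-ubiquitin at 75 µM works well on MCAK with Cdc34, but check it against untagged ubiquitin in other combinations.

The His6-ubiquitin problem occurs on MCAK with both E2s. Whether it extends to other substrates, other ligases or cells isn't established. Another substrate of the same ligase, Eps8, shows no visible impairment after 90 minutes with UbcH5b.

One possible but untested explanation is that positive charge on MCAK repels the tag. Alternatively, the His6-ubiquitin construct or preparation may be generally less active, with the longer Eps8 reaction hiding the slowdown. Untagged ubiquitin is the right choice either way.

To keep His6-ubiquitin for comparisons, test both forms at equal concentrations on each weak substrate and a strong one. Use the same E2, matched time points before each substrate's plateau and no-ligase controls. If His6-ubiquitin slows only some substrates, redo your comparisons with untagged ubiquitin. If it slows all, switch to untagged or validate a fresh stock. If it slows none, keep that stock for those reactions; the weakness lies elsewhere. This check distinguishes selective from general slowing but cannot show that charge is responsible.

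When you only ask whether a candidate can be modified, a clear ligase-dependent signal with His6-ubiquitin is a valid positive, and even MCAK gives one. His6-ubiquitin also suits endpoint assays where the same stock already matches untagged ubiquitin on the same substrate under the same conditions. Keep it for those purposes, but default to untagged ubiquitin before you rank substrates or dismiss one with a weak or absent signal.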